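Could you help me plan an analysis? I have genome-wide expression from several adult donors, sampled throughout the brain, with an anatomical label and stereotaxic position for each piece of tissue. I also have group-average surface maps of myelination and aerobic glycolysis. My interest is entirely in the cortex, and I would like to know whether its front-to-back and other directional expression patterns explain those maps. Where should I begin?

Begin by keeping all your tissue, including cerebellum and brainstem. Your question invites trimming to cortex, but its comparatively faint patterns may be parts of longer axes that are easier to estimate from the entire brain.

First, remove donor effects with the structures pooled, so that their differences survive.

Next, fit partial least squares from centered expression to standardized (|x|, y, z). Pick the component count by cross-validated coordinate prediction, and check it on donors left out of training. You will probably retain three. Refit on everything and save the expression scores.

This is the point at which you narrow to cortex. Spread its scores over the surface by distance weighting, and average scores and maps in matching parcels. For each map, fit target = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error, judging it against spin tests and coordinates alone.

Finally, rerun with cortical training samples only and bootstrap the R² gap. I expect the whole-brain version to do better, but that expectation rests on one atlas.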